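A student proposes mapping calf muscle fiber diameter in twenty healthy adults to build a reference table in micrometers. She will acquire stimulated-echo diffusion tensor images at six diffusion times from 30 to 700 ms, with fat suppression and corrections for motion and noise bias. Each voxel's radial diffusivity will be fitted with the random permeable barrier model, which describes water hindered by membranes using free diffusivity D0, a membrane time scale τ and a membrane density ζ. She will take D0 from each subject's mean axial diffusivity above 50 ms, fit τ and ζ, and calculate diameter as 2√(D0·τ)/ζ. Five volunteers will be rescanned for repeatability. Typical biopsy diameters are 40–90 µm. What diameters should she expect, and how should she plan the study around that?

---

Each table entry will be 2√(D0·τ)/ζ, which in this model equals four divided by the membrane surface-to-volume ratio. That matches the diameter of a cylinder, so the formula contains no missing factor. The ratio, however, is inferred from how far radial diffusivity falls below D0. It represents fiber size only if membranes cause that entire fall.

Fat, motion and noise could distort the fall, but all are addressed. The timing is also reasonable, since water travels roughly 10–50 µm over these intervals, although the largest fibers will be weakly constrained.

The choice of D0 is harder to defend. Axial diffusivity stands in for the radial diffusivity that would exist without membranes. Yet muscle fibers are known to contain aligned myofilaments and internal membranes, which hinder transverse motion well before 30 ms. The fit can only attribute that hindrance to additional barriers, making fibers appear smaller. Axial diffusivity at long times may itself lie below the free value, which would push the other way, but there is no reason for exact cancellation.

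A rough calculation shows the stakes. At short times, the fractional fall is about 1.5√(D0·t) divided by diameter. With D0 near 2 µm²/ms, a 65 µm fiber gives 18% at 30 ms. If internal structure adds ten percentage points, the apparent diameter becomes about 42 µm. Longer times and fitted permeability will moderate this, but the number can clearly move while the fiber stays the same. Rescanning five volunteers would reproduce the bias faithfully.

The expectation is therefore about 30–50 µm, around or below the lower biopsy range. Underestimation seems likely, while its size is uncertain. Many of those values would overlap the biopsy range and pass unnoticed. Since the purpose is an absolute reference, the useful question is where a better D0 could come from.

The radial curve itself contains it. D0 is the level from which that curve falls as water meets membranes, so fitting it there absorbs the rapid internal hindrance that the axial value misses. Three parameters from six noisy points will be unstable in a voxel, but the mean of a large muscle region has far less noise and gives such a fit a much better chance.

She should therefore first fit region-averaged radial diffusivity in each subject with all three parameters free, and divide the resulting D0 by that subject's axial diffusivity. Pooling this ratio across the twenty will steady it further. I expect it to fall below one, although her data must supply the amount. For the maps, she should set D0 to the pooled ratio times each person's axial value and keep τ near the regional results, which should give larger diameters than her original plan.

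Because D0 is still extrapolated from times of 30 ms and longer, she should report how the diameters move when it changes by 10% either way. The entries should be presented as model estimates, with neither repeatability nor agreement with biopsies offered as proof of accuracy.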